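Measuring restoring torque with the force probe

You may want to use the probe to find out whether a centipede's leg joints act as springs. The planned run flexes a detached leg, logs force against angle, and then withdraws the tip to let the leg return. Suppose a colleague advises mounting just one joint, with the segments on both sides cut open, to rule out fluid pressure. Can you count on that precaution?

Yes. Open segments cannot sustain pressure, so a joint that pushes back and quickly straightens in that state is elastic. Lithobius forficatus joints stay fast after this treatment, whereas those of a Spirostreptus millipede do not extend, despite lively recoil of the whole leg.

1. Cut each adjoining segment at mid-length. A probe registers the push from trapped hemolymph just as it does the push from elastic tissue, so a whole-leg trace cannot separate them.
2. Fix one stump by its side wall, keeping glue and clamp jaws clear of both openings. Sealing them could trap fluid again.
3. Keep the piece wet with 1× PBS, because drying changes its stiffness.
4. Apply a few equal bends so that traces are comparable. Multiply the perpendicular force by its distance from the hinge to obtain torque.
5. Withdraw the tip and watch, since resisting a bend is different from reversing it. If the joint springs back, report it as elastic and give its restoring torque. If it stays bent, report no elastic extension of the isolated joint, however hard the whole leg pushed.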